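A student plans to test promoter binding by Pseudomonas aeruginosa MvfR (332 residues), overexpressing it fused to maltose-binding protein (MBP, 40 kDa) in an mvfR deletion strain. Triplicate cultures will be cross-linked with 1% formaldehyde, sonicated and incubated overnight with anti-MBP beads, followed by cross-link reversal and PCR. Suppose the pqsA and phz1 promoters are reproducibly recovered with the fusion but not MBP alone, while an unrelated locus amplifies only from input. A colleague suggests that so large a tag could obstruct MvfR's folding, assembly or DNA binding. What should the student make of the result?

Let's draw what must happen for a band to appear. The fusion has to sit at or near the promoter, become cross-linked there and carry that DNA onto the beads. MBP alone recovers neither promoter, so the tag and beads don't explain the signal. The unrelated locus amplifies from input but not from the pull-down, so the fusion isn't simply dragging down DNA at large.

Now we can add the colleague's concern. MvfR is roughly 37 kDa, so the tag is about its own size, and a LysR-type regulator must assemble into oligomers and position its DNA-binding domains correctly. Obstruction is a fair possibility in advance, but we would expect it to weaken or abolish recovery. To explain this result, the tag would have to create a preference for these particular promoters, including pqsA, the regulator's established target. That is very unlikely. There is also no native MvfR in the deletion strain to carry a defective fusion onto DNA. The tag might reduce affinity or transcriptional activation, but enough of the fusion evidently works to reach these sites.

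Overexpression sets a more realistic limit, because extra protein can fill weak sites that are less occupied at native levels. The negative locus argues against indiscriminate binding, though it doesn't tell us normal occupancy. This matters little for pqsA and somewhat more for phz1. Formaldehyde can also capture association through a partner protein, as in any experiment of this kind.

So the student should accept the result as good evidence that MvfR associates specifically with the pqsA and phz1 promoter regions in cells under these expression conditions. The size of the tag doesn't undermine that positive finding, and there is no need to repeat it with a smaller one. Native-level expression or binding with purified protein would be needed only for further claims about normal occupancy or direct DNA contact.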